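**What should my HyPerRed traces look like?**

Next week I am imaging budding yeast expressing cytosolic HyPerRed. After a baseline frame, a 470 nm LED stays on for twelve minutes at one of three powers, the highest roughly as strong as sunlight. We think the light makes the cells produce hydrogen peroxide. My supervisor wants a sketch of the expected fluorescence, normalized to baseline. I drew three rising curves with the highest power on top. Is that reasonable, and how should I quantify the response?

**Best answer**

I would reverse both the direction and the order. Draw each curve flat at 1.0 for about two minutes, then falling, with the highest power steepest and lowest. Blue light bleaches HyPerRed even though it emits red. Oxidation can at most roughly double its brightness, while bleaching keeps accumulating, so fluorescence can drop as peroxide climbs.

To see the peroxide, image cells carrying the insensitive C199S variant at all three powers, with identical settings and timing. For both probes, divide each cell's median fluorescence by its baseline to get f(t). Then calculate R(t) = f_sensor(t)/mean[f_C199S(t)], matching power and time point.

Peroxide appears as the sensor fading less than C199S, so your rising sketch really belongs to R. Plot mean R with its uncertainty beside both uncorrected traces. Don't substitute a decay curve fitted to the sensor, because it would absorb real signal.

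Evidence for the exact shape is limited, and your dimmest setting might even rise, so check the plateau length and fading rate in a pilot run.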